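Dear student,

Three days after a gene editor is delivered with polyethylenimine, the share of edited cells can start falling, although the edit is permanent and harmless. Those cells probably took up the most toxic reagent, and their neighbours outgrow them.

Yeast marked by a jumping genetic element also grow scarcer as a culture divides, though the mark is inherited, probably because the element's activity is costly. In both cases, waiting seems to reward the least affected cells. Now to your project.

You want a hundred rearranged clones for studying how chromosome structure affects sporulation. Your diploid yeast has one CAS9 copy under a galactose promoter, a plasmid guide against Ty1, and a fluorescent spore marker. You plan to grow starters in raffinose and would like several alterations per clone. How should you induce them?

Any schedule that makes cells grow while being harmed will hand the culture to those that shed the harm. Cutting is your toxic reagent or costly element, and cells that lose CAS9 are your thriving neighbours. Days of galactose would therefore deliver fewer changes than you might hope.

Your winners are not untouched, though. Most lack CAS9, but cutting itself probably removes it, after making a few changes. The sparse evidence puts the yield near three alterations per clone whether induction lasts hours or days, while survival falls from over three quarters to about one in a thousand.

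Give two to four hours of galactose, then plate on glucose. Remove the guide plasmid, sequence a few clones, and keep any that have lost CAS9.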